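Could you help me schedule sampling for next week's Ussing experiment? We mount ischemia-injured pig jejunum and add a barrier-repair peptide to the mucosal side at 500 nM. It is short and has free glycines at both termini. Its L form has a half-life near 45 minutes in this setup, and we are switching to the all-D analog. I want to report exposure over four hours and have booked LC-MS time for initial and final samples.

Book more injections, because most of the analog may be gone by the final sample. D-substitution cannot alter glycine, which has no mirror-image form, and the mucosa can still trim those exposed ends.

1. Start from a half-life of 2 × 45 = 90 minutes. Then 500 × 2^(−240/90) predicts about 80 nM at four hours. Allow for half-lives of 45–180 minutes, which leave about 12–200 nM.

2. Calibrate for bath concentrations of 5–600 nM, accounting for dilution by the quench.

3. Acquire the N-trimmed, C-trimmed and doubly trimmed products. Be ready for a different one to dominate than with the L form.

4. Pilot at 0, 30, 60, 90, 135, 180 and 240 minutes. Findings elsewhere are mixed, so your own tissue must confirm the twofold estimate.

5. Regress the natural log of concentration on time, inspect for curvature, and take −0.693/slope as the half-life. Attribute the loss to cleavage only if products accumulate.

Report exposure from that full curve, since two samples cannot establish its shape.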